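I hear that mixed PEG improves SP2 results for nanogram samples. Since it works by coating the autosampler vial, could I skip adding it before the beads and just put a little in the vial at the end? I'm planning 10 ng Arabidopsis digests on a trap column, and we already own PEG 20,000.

Vial coating is only one possibility. PEG probably limits adsorption, but it may do so during clean-up, which your shortcut would miss. Plain SP2 loses identifications at your input even with 0.001% PEG 20,000 in the vial.

What does beat unprocessed digest is adding equal parts PEG 200, 400, 600, 3000, 4000 and 8000 before SP2, at 0.01–0.1% in total. Compare 0, 0.01 and 0.1% against unprocessed digest, holding the vial additive constant. Keep adding the mixture before the beads, at the lowest fully effective dose.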